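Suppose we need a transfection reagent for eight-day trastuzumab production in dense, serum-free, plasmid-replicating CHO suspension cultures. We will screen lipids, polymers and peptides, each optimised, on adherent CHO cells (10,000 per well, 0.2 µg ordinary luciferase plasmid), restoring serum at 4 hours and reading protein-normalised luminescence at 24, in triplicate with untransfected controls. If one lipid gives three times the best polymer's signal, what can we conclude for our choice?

Let's put the screen beside the production run and ask what cancels when we divide lipid signal by polymer signal. Within the plate, both share cells, reporter and timing, so threefold is probably a real difference. To carry that ratio across, though, we need the change of system to affect both reagents about equally.

Start with delivery. Our screen supplies 20 pg of DNA per cell, whereas dense suspension cultures typically get roughly 1 pg. On a monolayer, large complexes benefit from settling onto cells, and shaking removes that advantage. Production media can also contain anti-clumping agents and other components that disrupt cationic complexes. These effects depend on each reagent's chemistry and particle size, and can easily exceed threefold.

Then we have time. Luciferase at 24 hours rewards fast delivery, while restored serum cushions toxicity and protein normalisation hides cell loss. Antibody titre depends on how many cells keep secreting over eight days without serum. Plasmid replication may also narrow an initial advantage in copies delivered. Neither untransfected controls nor optimisation on the plate corrects these differences.

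So we can conclude that the lipid is better for early reporter expression in adherent CHO cells, but we cannot choose it for production, where the polymer could well match or beat it. We should take the best few from each class into small shaken cultures with the actual host, medium, density and replicating trastuzumab plasmids, re-optimise the doses, and choose on day-eight titre, viability and cost per gram.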